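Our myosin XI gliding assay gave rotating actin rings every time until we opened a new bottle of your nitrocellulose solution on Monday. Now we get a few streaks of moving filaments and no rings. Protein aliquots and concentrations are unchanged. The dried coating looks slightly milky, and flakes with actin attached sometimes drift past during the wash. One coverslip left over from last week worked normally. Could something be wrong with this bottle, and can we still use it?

Yes, the bottle is the likely culprit, and I wouldn't use it for experiments. A good nitrocellulose film dries clear and stays attached. Yours is peeling and taking myosin and actin with it, probably leaving too few moving filaments to form rings. Last week's coverslip working largely clears your proteins and buffers.

Milkiness usually means water got in before the film dried, either from contaminated solvent or from humid air. The other possibility is a more concentrated solution, which gives a thick film that lifts. Compare the labels for concentration and solvent, and if the new one is simply stronger, dilute it to match with dry amyl acetate.

To tell these apart, coat clean coverslips side by side with the new solution and with the old bottle or another lot. About 0.1% in amyl acetate is a common working strength. If only the new one turns milky at the same concentration, replace it. If both do, coat somewhere drier and make sure the glass is completely dry. Rinse a test coverslip with buffer to check for flaking before spending any myosin.

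Please send us the lot number and a photo of the film with a replacement request. Meanwhile, use another lot or electron microscopy grade collodion in amyl acetate, diluted to your usual strength.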